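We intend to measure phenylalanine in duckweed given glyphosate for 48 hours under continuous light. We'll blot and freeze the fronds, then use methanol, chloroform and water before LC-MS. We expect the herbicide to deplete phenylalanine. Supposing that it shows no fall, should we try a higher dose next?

Best answer: First consider whether your workup could replenish the analyte. Handling can turn related molecules into convincing copies of a target. Some sequencing libraries similarly acquire false RNA tags, possibly because the enzyme copies its own primer and then switches templates.

Here the raw material would be arogenate. Glyphosate can raise it, and unbuffered extraction changes about half into phenylalanine, which could conceal depletion. Whether duckweed accumulates enough needs testing.

Keep the dose and extract paired aliquots, one as planned. For the other, substitute cold 1% 2-amino-2-methyl-1-propanol, pH 10, for the water, and resuspend the dried extract in 80% methanol containing 1 mM NaOH. Use HILIC to separate the compounds, as both produce phenylalanine ions. If alkaline handling lowers phenylalanine and preserves more arogenate, adopt it throughout.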